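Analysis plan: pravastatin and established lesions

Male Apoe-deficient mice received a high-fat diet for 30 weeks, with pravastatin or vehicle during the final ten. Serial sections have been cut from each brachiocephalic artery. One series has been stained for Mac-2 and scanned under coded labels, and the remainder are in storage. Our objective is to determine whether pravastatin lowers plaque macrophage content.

We will stain the stored series for CD68 and make CD68-positive plaque area the primary outcome. Mac-2 detects a subset of macrophages whose share shrinks as lesions mature and grows under statins, so it could conceal a reduction in the pravastatin arm.

Four sections per mouse will also receive Mac-2 and nuclear stains. Counting across whole plaques, we will divide double-positive cells by all CD68-positive cells and compare this fraction between arms as a separate phenotypic outcome. The existing scans will be reported only as Mac-2-positive area.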